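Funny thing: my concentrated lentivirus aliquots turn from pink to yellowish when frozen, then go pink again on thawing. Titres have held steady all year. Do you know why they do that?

That's the phenol red from the culture medium reporting a pH shift. It is pink at around pH 7.4 and above, and yellow below about 6.8. As an aliquot freezes, the water forms nearly pure ice and crowds the salts and dye into small pockets of liquid. Buffer components then crystallise unequally, which changes the pH of what remains.

Sodium phosphate is the classic example, because its more basic form crystallises first and leaves the acidic form behind, so PBS can drop by a few pH units. Bicarbonate-buffered medium commonly turns yellow on freezing too. On thawing, everything redissolves and the original pH and colour return.

With titres steady all year, nothing is wrong and I wouldn't change your routine. Keep using single-use aliquots at -80°C, thawing them quickly and holding them on ice.

The one thing to watch is shipping on dry ice, because CO2 can seep into tubes and leave the virus acidic after thawing, which can cost titre. Gasketed screw caps and a sealed, gas-tight bag help prevent that. If an aliquot ever stays yellow once thawed, check its titre before using it for anything important.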